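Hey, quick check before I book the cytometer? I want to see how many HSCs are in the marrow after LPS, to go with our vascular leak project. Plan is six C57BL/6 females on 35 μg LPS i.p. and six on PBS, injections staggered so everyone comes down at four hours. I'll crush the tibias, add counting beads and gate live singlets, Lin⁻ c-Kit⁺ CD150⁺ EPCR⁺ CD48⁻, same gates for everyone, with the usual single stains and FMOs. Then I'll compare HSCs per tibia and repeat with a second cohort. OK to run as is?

To be counted, an HSC has to remain in the tibia, survive preparation and fall inside every gate. Some cells may leave for the blood after LPS, but that would be a real change in marrow content, and four hours allows little division. Crushing loses some cells, though probably similarly in both groups. Beads correct for the fraction acquired, and reporting per tibia avoids the apparent enrichment caused by neutrophils leaving. Staggering takes care of timing.

That leaves the gates. Sca-1 induction, the familiar problem with LPS, is irrelevant because the panel omits it. Surface c-Kit can dip during inflammation, but a gate covering all positive cells should tolerate that, and CD150 and CD48 seem less likely to shift enough to erase the population this early.

EPCR is more vulnerable. It is cleaved from the cell surface by ADAM17, which responds rapidly to inflammatory signals and thrombin, both expected after a dose of LPS meant to cause vascular leak. Shedding requires no division, so four hours is ample. An HSC could thus stay in the marrow, reach the cytometer alive and be discarded as EPCR negative, mainly in the treated mice. Identical gates and FMOs cannot correct for lost antigen, and a second cohort would reproduce the same apparent depletion, which could easily be mistaken for escape through leaky vessels.

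The risk is substantial, although its size is uncertain, so the booking can go ahead with one change to the analysis. Make Lin⁻ c-Kit⁺ CD150⁺ CD48⁻ cells per tibia the primary count, accepting somewhat lower purity, and keep EPCR as an intensity readout within that population. A stable parent count with fewer EPCR⁺ cells would then point to marker loss rather than loss of HSCs.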